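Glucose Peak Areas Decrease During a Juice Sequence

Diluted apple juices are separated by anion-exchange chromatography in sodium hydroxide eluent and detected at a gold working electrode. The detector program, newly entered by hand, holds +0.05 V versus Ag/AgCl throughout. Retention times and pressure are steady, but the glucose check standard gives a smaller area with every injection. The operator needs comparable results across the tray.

Switch on the usual pulsed waveform, including its brief oxidative cleaning step. Anodic cleaning is a concern on sensors where platinum makes hydroxide and nickel oxidizes the sugar. Oxidized nickel appears to retain gluconate, so those sensors are rested near −0.2 V for a minute instead. In this cell, glucose reacts on gold, and forming and then reducing gold oxide is an established way to clear its residues.

Load the manufacturer's carbohydrate program. A traditional three-step version applies +0.05 V for 400 ms, with the signal collected during the last 200 ms, then +0.75 V for 200 ms to clean, and −0.15 V for 400 ms to restore the metal. Confirm that the reference setting matches the installed electrode, and let the baseline settle.

Inject the highest standard until its areas agree within your laboratory's tolerance, then run a blank and recalibrate. Reinject the juices measured while the response was falling. If sensitivity remains poor, check the reference electrode and polish or replace the gold as its supplier directs.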